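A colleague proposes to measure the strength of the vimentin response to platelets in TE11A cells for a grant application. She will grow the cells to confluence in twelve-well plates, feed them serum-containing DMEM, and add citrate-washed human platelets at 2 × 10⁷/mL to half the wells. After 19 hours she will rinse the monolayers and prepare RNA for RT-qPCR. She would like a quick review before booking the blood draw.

The platelet density, rinse and harvest time are all suitable, but the medium needs an amendment. As written, the plan will show induction while understating how strongly these cells can respond, which is the very thing she wants to report. In confluent TE11A cultures in DMEM with serum, platelets induce vimentin mRNA more strongly when 2 mM EGTA is present.

She should add this calcium chelator after the medium change and put the platelets in directly afterward. The tetrasodium salt is suitable, and it stays in for the whole 19 hours. Her no-platelet wells should receive it too. By itself, that dose does not alter baseline expression of epithelial-to-mesenchymal transition genes.

She must not add extra for good measure. The 2 mM dose roughly matches DMEM's 1.8 mM calcium, whereas going above 3 mM nearly eliminates the induction.

The benefit is established for mRNA, so the application should not assume a similar gain in protein or invasion. I recommend booking the draw and running the experiment with 2 mM EGTA.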